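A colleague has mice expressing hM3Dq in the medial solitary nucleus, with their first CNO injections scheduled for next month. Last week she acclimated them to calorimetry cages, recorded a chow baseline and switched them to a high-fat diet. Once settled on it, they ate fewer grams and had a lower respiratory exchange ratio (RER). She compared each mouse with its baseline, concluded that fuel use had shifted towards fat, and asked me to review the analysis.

Her reading is sound. Lower intake and RER in such mice can reflect a torpor-like state when a CNO dose around 1 mg/kg drives the neurons too hard. That situation calls for reducing the dose until temperature and energy expenditure are spared. These animals have received no CNO, however, so there is no drug-driven activation to account for.

A fattier diet is expected to lower RER, and her paired comparison is appropriate. She should express intake in kilocalories, since the new food is more energy dense, and write it up.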